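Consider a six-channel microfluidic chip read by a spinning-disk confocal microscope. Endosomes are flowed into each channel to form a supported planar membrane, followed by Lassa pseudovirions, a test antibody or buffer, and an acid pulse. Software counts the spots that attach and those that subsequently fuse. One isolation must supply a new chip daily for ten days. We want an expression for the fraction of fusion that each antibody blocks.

Most people would first freeze ten aliquots and trust normal docking. However, fused counts follow F = D × m × (1 − i), where D is docked particles, m is untreated fusion probability, and i is inhibition. Freezing endosomes can deform the resulting membrane and drive m toward zero while sparing D, leaving i unmeasurable. Therefore, keep the stock at 4 °C, where m falls only about a quarter in two weeks. That figure is tentative, so measure m = F/D in each chip's buffer channel. Each antibody channel then gives i = 1 − F/(D × m).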